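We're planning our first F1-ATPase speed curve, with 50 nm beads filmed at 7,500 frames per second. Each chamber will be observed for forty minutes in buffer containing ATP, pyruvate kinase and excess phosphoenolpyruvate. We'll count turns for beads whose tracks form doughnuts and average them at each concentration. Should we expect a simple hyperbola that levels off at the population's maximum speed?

ADP buildup is the usual concern over forty minutes, but your regenerating system handles that. Notice instead that only one shape of record gets analyzed. Such requirements can remove an entire category of valid cases unseen. Food microbiologists who insist on DNA patterns from two enzymes lose long-resident Listeria strains that yield only one.

Your doughnut rule may likewise exclude most rotors, and with F1 it can favor slow ones. Expect a good hyperbola and a normal Km, but a plateau perhaps a fifth too low, depending on your setup.

Counting turns in the fuzzier tracks also reads low, so identify rotors and obtain their speeds from the two-sided spectrum of x + iy. Ignoring drift frequencies, require net forward power of at least 15% of the total, and 20% during spinning. Raise those limits until almost no ATP-free beads qualify. Then build your curve from the Gaussian-fitted peaks of forward-minus-reverse power, whether or not the beads show doughnuts.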